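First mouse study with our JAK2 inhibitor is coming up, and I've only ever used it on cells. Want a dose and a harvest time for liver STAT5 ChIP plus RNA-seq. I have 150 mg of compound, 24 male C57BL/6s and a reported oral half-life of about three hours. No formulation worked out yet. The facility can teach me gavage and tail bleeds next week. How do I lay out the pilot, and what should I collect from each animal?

I'd run a single-dose pilot with a growth hormone challenge, expecting to harvest about two hours after gavage. Liver STAT5 in males follows GH pulses, so an unstimulated control caught between pulses can look fully inhibited.

Try a suspension in 0.5% methylcellulose with 0.1% Tween 80, dosed at 10 mL/kg. Check this week that a few milligrams disperse evenly at 10 mg/mL and pass the needle. If it clumps, grind it finer or try 20% hydroxypropyl-beta-cyclodextrin. Without published doses to follow, use 10, 30 and 100 mg/kg. For 25 g mice, allow about 30 mg including losses.

Give three mice each vehicle or one of the three doses, and harvest at two hours. Add three at 30 mg/kg harvested at six hours. Inject all fifteen with GH, about 1 mg/kg intraperitoneally, 30 minutes before harvest. Three more get vehicle and saline for a baseline, leaving six for follow-up. Stagger dosing so harvests fall at a similar time of day, and ask to learn gavage on facility training animals.

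Record weights and take small tail bleeds at 30 and 60 minutes, plus terminal plasma, for drug levels. From the same liver lobe each time, snap-freeze pieces for phospho-STAT5 and total STAT5 blots, RNA and drug measurement. Freeze the blot piece first, since phosphorylation fades quickly. Mince 200 to 300 mg into 1% formaldehyde for ten minutes, quench with glycine, wash and freeze for ChIP.

Bank a little plasma just before the GH injection too. Blocking JAK2 may raise the mouse's own GH, driving STAT5 as the drug clears. This doesn't happen with every inhibitor, so if the signal rebounds, check GH in that plasma and, because it pulses, in serial bleeds from unchallenged spare mice.

Choose the lowest well-tolerated dose that cuts phospho-STAT5 by about 90%, and confirm by ChIP-qPCR and RT-qPCR at Socs2 and Cish. If nothing works, low plasma levels would point to formulation or absorption. For the main study, budget for additional mice to reach four or five per group, taking ChIP 30 minutes after GH and RNA about two hours after GH, provided inhibition lasts. Confirm key hits with a structurally unrelated JAK2 inhibitor.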